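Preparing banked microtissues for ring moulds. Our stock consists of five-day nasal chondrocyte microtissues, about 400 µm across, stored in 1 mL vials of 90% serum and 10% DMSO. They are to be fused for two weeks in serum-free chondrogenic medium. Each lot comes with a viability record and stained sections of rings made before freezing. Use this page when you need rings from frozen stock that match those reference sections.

1. Thaw at 37 °C and warm all washes, so that DMSO removal can begin promptly.
2. Wash each vial's contents in 10 mL of DMSO-free medium containing 90% serum. This is the critical step, because it removes DMSO while protein stays high. Direct dilution into serum-free medium can kill surface cells, leaving persistent, glycosaminoglycan-poor seams and weaker staining.
3. Soak for five minutes in 50% serum, then five minutes in 10%, to lower protein gradually. Wash and resuspend in serum-free medium.
4. Image a sample by confocal live/dead staining beside an ethanol-killed control, because high overall viability can hide a dead outer layer. If surfaces are dead, thaw another vial, since remodelling is unlikely to rescue them.
5. Fuse at 2% oxygen, because 20% also causes pale joints.
6. On day fourteen, inspect the interfaces and measure Alcian blue-positive area.

The evidence is limited, and oncotic shock is only the presumed cause. Check your first lot using stepwise-washed, directly diluted and never-frozen groups matched for donor, age and oxygen.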